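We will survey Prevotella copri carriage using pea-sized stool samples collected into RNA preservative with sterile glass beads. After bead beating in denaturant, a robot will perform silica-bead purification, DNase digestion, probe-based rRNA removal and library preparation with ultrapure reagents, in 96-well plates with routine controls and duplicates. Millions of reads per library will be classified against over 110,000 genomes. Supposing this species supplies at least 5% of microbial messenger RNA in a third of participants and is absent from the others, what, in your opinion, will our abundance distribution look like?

The expected signal is very large. At 5% or more of microbial messenger RNA, a carrier yields at least 50,000 P. copri reads per million microbial messenger reads. The organism lyses readily, and a reference collection this broad should recognise it well, although related members of the P. copri complex may need to be summed.

The question for the non-carriers is whether nucleic acid from kits, reagents or handling could make them look positive. Such background matters when a specimen contains very little material of its own. A pea-sized stool sample contains roughly tens of billions of bacteria and yields micrograms of RNA, overwhelming the traces in sterile beads and ultrapure reagents. P. copri is also a gut anaerobe and an unlikely reagent contaminant, and DNase removes most stray DNA. Slight carryover from a neighbouring well could contribute some reads, but even a transfer of one part in a thousand from a 10% carrier would give only 0.01%, five hundred times below the lowest carrier. The controls and duplicates would help reveal a gross handling failure. Contamination is therefore far too small to close the gap.

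The distribution will be sharply split. About two thirds of participants will sit at or very near zero, and about one third will spread upward from roughly 5%, with essentially nobody between them. A cutoff within that gap will recover carriage of about one in three.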